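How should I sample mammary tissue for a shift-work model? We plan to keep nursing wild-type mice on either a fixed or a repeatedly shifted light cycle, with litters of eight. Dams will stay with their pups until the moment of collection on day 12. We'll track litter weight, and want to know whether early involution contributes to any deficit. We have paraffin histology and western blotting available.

Best answer. People will warn you that separating dams from pups can itself start involution, but yours stay together until collection, so that is covered.

What needs thought is that you have one readout fed by multiple sources. Think of it as a sum. If its terms can change independently, finding one term unchanged doesn't show that the others held steady.

Litter weight is the sum here, and the five gland pairs are the terms. Most protocols will send you to the inguinal #4 alone. Should your lighting affect other pairs, you would get a false negative, and might blame disturbed nursing behaviour for the entire deficit.

Specifically, thoracic #3 glands can undergo severe early involution in a mouse whose #4 glands have normal pSTAT3, pSTAT5 and cleaved caspase-3. That knowledge rests on a single mutant line and has no established cause, so I wouldn't predict which gland, if any, responds to light shifts.

Make both positions primary samples. Photograph all five pairs in place and note which teats are in use. Weigh #3 and #4 from every dam, keeping shrunken or unsuckled glands too. Fix one side and freeze the other consistently, or split each gland if the sides differ. Assess alveoli and those three markers at both positions, comparing #3 with #3 and #4 with #4. If you only manage #4, involution stays on your list.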